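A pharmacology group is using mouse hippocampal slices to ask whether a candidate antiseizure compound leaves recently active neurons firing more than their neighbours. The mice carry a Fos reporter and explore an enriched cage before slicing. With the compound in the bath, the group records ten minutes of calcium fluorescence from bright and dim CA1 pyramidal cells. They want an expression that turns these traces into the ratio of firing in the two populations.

Start with one action potential, which adds a transient of area q to the ΔF/F trace. If transients add linearly, N spikes in time T give an integrated signal per second of

M = qN/T = qf,

where f is the firing rate. Writing this for each population and dividing gives

f_bright/f_dim = (M_bright/M_dim)/g, with g = q_bright/q_dim.

Reading fluorescence directly as firing, or using common inference settings, silently sets g to 1. Yet Fos-induced CA1 pyramidal cells in slices give smaller transients for identical spikes, while their kinetics and intrinsic electrophysiology resemble those of other cells. Expect g below 1.

Three readings follow. Equal signals suggest that bright cells fire more or in another pattern. A stronger bright signal probably understates their lead. A weaker one is ambiguous. Purely as arithmetic, a signal ratio of 0.9 with g = 0.9 means equal firing, although it looks like selective suppression.

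Recording more cells sharpens M but reveals nothing about g. The effect rests on sparse evidence from one reporter line, and no portable value exists, so g must be measured.

1. Record adjacent bright and dim cells in current clamp while imaging, with the assay's indicator, expression method and bath conditions.
2. Impose known spike counts, from single spikes to bursts, and compare peak, area and decay at every count.
3. Divide area by count to get each q, and take their ratio to get g.
4. If area grows roughly in proportion to count, apply the equation and propagate uncertainty across mice. If g shifts with count, present the resulting range.
5. Pass the calibration traces through any inference software at the assay's noise level and compare recovered spike fractions, since thresholds can add losses that the equation omits.

Alongside the corrected ratio, list transient frequency, height, duration and area separately, because activity can change without changing the event count.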